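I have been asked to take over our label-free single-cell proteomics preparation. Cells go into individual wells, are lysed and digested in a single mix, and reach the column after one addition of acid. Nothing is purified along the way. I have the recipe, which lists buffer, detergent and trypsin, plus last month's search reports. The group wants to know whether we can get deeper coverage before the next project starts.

Nothing in that recipe looks after cysteine. Peptides that stay disulfide-linked or oxidize will escape the search, so I should count cysteine precursors in those reports. I expect very few.

Restoring the full bulk protocol would bring extra pipetting, contamination and losses. I only need its reducing half. I'll put 1 mM fresh dithiothreitol (DTT) straight into the mix and leave out the alkylating agent. Our acid addition will hold the thiols free, provided it comes promptly, reaches about pH 2, and the plate stays cold. I must also remove fixed carbamidomethylation from the search, or I'll never see what I recovered.

While rewriting the recipe, I'll pair Lys-C with trypsin for more complete cleavage and try dodecyl maltoside at just 0.01%.

I might gain 15–20% in precursors and 5–10% in proteins, but other groups' experience is uneven. I'll therefore run a DTT series, including zero, with size-matched cells on one plate, shuffled injections and no match-between-runs. If cysteine peptides fade along the queue, I'll check the pH and waiting time.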